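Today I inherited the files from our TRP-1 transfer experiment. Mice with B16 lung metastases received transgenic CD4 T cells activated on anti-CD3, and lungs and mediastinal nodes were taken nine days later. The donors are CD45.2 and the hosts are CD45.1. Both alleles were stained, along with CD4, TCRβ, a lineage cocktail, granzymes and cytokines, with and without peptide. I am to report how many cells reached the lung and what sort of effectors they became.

My first decision is what counts as a donor. Starting with CD4 is tempting, but nine days among antigen-bearing metastases is long enough for a substantial CD4-negative population to appear. I would be discarding the better killers, with more granzyme, and keeping the cells most likely to make IFN-γ plus TNF-α. My report would describe a smaller, more helper-like response than the mice had.

I will therefore take every live singlet that is CD45.2+ CD45.1−, checking the boundary against tumour-bearing controls without transferred cells. My headline numbers come from that gate.

CD4 comes next, purely to divide the population. The no-peptide tubes must supply those proportions, since restimulation can pull CD4 down. Each organ gets three rows, for all donors, CD4-positive donors and CD4-negative donors, with counts, granzymes and cytokines in each. I expect more negatives in lung, so I cannot borrow the node's fraction.

I also need to see that the negatives are TCRβ+, lineage-negative and responsive to peptide. I will look up the input purity, but without a stringent sort I cannot exclude outgrowth and will avoid writing "converted".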